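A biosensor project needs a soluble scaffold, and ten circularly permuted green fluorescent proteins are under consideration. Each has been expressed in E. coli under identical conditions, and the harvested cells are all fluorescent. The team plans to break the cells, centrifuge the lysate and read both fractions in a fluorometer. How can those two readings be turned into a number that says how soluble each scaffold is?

Let D be fluorescence from dissolved protein and A that from aggregates, which can remain bright. If complete lysis disperses a fraction f of the aggregates, the supernatant reads S = D + fA and the pellet reads P = (1 − f)A. Thus S/(S + P) = (D + fA)/(D + A), which approaches the soluble fraction only when fA is small. Sonication can raise f, so extract with mild B-PER detergent alone, spin, and calculate this ratio from blanked, equal-volume fractions. Since f is unknown and laboratories' experiences conflict, compare both lysis methods on split cultures, with mEGFP confirming lysis.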